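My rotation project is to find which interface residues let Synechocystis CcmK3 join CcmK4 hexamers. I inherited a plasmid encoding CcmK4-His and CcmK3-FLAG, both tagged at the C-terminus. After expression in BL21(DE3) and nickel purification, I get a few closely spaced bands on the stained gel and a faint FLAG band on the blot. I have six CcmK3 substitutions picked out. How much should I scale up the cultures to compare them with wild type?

**Best answer:** Change the plasmid before you scale up. **Put His on the N-terminus of CcmK4 and keep FLAG on the C-terminus of CcmK3.**

CcmK proteins generally tolerate C-terminal tags, but CcmK4 tagged there gives multiple bands, apparently through proteolysis, and its recovery drops when CcmK3 is present. Tagging this pair at the same end also weakens the partner signal. Bigger cultures fix neither problem, and a faint wild-type band leaves little room to see a mutant fall.

1. Build His-CcmK4 with CcmK3-FLAG, giving each gene its own T7 promoter and terminator. Keep His on CcmK4, because swapping the tags recovers less protein.
2. Build a positive control that co-expresses His-tagged and FLAG-tagged CcmK4.
3. Grow both at 37°C and induce with 0.2 mM IPTG for three to four hours. Run your old plasmid alongside, since the tag effect is known only from qualitative blots and its size is unsettled.
4. Purify equal amounts of culture and confirm on a stained gel that the bait is abundant and intact. Expect mostly CcmK4. The monomers have similar masses, so you may see no doublet.
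5. Blot for FLAG. Wild type should give a clear band that is weaker than the control. The eluate holds pure CcmK4 hexamers as well as mixed ones, which mostly contain one CcmK3 and sometimes two.
6. Make your six substitutions in the new plasmid, and run wild type and the control on every blot.
7. Check bait recovery for each mutant. An aggregating partner can drag down the bait, and a blank lane without bait cannot show incompatibility.

To confirm that both proteins occupy one hexamer, isolate that species by native mass spectrometry and dissociate it into monomers. Even then, you will not have shown incorporation into native carboxysome shells.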